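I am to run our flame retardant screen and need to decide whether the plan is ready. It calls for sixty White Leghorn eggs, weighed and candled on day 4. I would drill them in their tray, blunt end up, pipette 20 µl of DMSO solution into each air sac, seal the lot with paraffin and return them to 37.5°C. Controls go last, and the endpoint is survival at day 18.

Doing each operation across the whole tray is efficient, but it hides a pause between dosing and finishing. When a strong solution sits next to living tissue, such a pause can be part of the dose, and it shrinks from the first specimen to the last.

Where will the embryo be meanwhile? It floats to the highest point of the yolk, which here is right below my droplet. That is probably why even a few minutes upright is said to kill more embryos. I know of no controlled comparison, so I can't put a number on it. Still, my controls would wait least, and the retardant could look more toxic than it is.

The plan isn't ready, then. I will mix the treatments through the handling order and have the wax melted and a side-lying rack at my elbow before starting. Each egg gets its 20 µl, is sealed, and goes horizontal within seconds. Only then do I record it or reach for another. The eggs will go back into the incubator on their sides, with no standing period to let the dose soak in.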